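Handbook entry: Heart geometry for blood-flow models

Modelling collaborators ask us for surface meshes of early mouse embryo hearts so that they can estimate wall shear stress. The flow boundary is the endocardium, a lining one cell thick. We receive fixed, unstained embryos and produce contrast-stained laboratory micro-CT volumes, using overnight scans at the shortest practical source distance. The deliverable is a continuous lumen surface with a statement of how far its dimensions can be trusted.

The mesh depends on the lining keeping its shape during acquisition. Radiant heat can blur or buckle it, creating false gaps and constrictions that distort the calculated shear. A firm mount and a settling period do not stop that heat, and projection alignment cannot repair deformation. Step 3 therefore deserves the most care.

1. Record confocal images before contrast staining. Preparation can shrink tissue and collapse lumens, so you need an independent record of the geometry.
2. Stain the embryo, immerse it in just-melted cocoa butter in a plastic straw about 4 mm across, and leave it to solidify. This holds it gently and retains moisture.
3. Sheathe the straw in a few snug layers of reflective Mylar at the embryo's height. The film rejects radiant heat with little X-ray absorption. Fix the ends outside the field and check a complete revolution so that nothing catches.
4. Allow equilibration, then compare two projections from the same angle several minutes apart. If they show movement, add layers or increase the source distance before committing the night.
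5. Acquire the heart at about 0.5–0.6 μm to resolve the lining. For the entire embryo, use about 1.5 μm or stitch overlapping fields.
6. Begin with intensity-based segmentation. Crystalline cocoa butter appears homogeneous here, probably because its attenuation hardly varies. Treat voids or texture only where you see them, and recheck the background if imaging is strongly phase-sensitive.
7. Inspect the lining for sharpness and continuity, and identify it histologically so that you mesh the correct boundary.
8. Compare the lumen with the confocal record and report discrepancies. Even a crisp scan can underestimate volume, and a narrowed lumen inflates shear at a given flow rate.

Support for the shielding is limited and qualitative. Assess it locally by scanning a spare embryo covered and then uncovered, in that order because heat damage can last.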